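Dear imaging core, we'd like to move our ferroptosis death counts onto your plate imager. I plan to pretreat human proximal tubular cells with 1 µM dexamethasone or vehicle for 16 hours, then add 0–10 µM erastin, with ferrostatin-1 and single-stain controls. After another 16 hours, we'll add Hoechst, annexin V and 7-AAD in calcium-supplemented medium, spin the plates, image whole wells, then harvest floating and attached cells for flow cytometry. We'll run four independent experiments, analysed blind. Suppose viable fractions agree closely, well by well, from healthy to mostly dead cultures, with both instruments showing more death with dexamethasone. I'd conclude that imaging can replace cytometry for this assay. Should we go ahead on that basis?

Agreement between two instruments is persuasive when their likely errors differ, so the first question is whether both could miss the same cells. Ferroptotic cells swell, rupture and often detach. Imaging could lose them above the focal plane, while cytometry could lose them during harvest or exclude them as debris. Here, spinning brings floaters down through only a few millimetres of medium, whole-well imaging captures those at the edges, and the harvest includes both populations. Completely disintegrated cells would escape both methods, but that limitation already belongs to the assay being replaced.

Timing could also separate the readings, because cells continue dying between imaging and cytometry. A delay of roughly an hour is short beside sixteen hours of treatment, although handling could finish off fragile cells quickly. That would appear as lower viability by cytometry, especially at intermediate erastin doses. Close agreement in individual wells across the range argues against a meaningful effect.

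Crowding might merge nuclei in healthy wells, and 7-AAD might dim Hoechst in dead cells. These errors would cause divergence at opposite ends of the range, and both ends have been tested. Annexin binding needs roughly millimolar calcium, which the supplemented medium supplies, while single-stain controls address spectral overlap. The stains cannot identify ferroptosis by themselves, but ferrostatin-1 rescue tests that separately.

Dexamethasone could change cell size or adhesion and so bias segmentation or recovery. It is unlikely to distort both by the same amount in every well, and the comparison includes the treated cultures. The conclusion also makes no claim about how dexamethasone acts.

None of these risks is likely to undermine the stated result, so go ahead as planned. If the agreement is as described, there is good reason for confidence that imaging can replace cytometry for viable fractions in these cells under these conditions.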